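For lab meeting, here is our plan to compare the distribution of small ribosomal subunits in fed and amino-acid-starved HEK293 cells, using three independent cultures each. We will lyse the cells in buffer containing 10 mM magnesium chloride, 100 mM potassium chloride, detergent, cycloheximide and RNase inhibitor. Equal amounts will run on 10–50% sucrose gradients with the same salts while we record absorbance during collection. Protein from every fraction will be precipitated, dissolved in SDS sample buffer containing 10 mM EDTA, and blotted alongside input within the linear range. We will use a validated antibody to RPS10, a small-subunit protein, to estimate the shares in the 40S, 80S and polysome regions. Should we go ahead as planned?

The measurement is the share of RPS10 in each gradient region, so the plan fails only if subunits change position after lysis or if the blot stops reporting their abundance.

Redistribution in the lysate is the first possibility. Magnesium at 10 mM with 100 mM potassium chloride should keep ribosomes associated, and the gradients carry the same salts. Cycloheximide limits runoff, while the RNase inhibitor protects against polysomes being cut into monosomes. EDTA would split ribosomes if it were present during separation, but it first appears in the sample buffer, when each protein's fraction is already fixed. It therefore cannot alter the distribution.

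Starvation raises a question about the 80S peak, because idle ribosomes can accumulate and remain associated at this salt concentration. That would matter if 80S signal were being equated with active translation. The stated aim is to locate small subunits, however, and an idle 80S ribosome is correctly counted as 80S. A high-salt comparison would answer a different question.

The marker itself could mislead if it left the subunit or changed its appearance on the blot. RPS10 is known to be ubiquitinated when ribosomes collide, which is background knowledge about this protein and cannot be inferred from the design. The modified form is generally a minor share, and it seems unlikely to distort a bulk shift between regions. Every fraction is being blotted, so free RPS10 would show at the top of the gradient, and the absorbance trace provides an independent view of where the ribosomes lie.

Quantification is the remaining concern. Potassium can precipitate SDS, but precipitating the protein first removes most of that salt. Uneven recovery could add scatter, although a serious loss would stand out against the trace and across three independent cultures. Expressing each region as a share of its own gradient cancels overall loading differences, and detection is already within the linear range.

None of these objections warrants a change, and confidence in the design is high. The experiment should go ahead as planned.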